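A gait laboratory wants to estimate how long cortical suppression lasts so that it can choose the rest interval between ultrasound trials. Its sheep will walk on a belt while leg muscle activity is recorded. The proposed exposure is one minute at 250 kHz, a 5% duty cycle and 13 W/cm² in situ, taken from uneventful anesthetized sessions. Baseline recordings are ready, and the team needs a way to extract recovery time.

The usual approach is to apply the inherited dose and time the return to baseline, but most awake sheep may react to that dose with head shaking or sudden movement.

Write the measured amplitude change as M(t) = D(t) − S(t), where D is the contribution of disturbance and S is suppression. Since S is only several percent, D can swamp it, and the apparent recovery time becomes the time taken to settle down. Averaging cannot remove D because it follows the stimulus too.

D must therefore be removed experimentally. Sonicate each sheep for about ten seconds, decreasing intensity and repeating until it shows no reaction. Expect roughly 5 W/cm² in situ, around a third of the inherited dose, where S can remain measurable.

At that level, randomize on-target, intensity-matched off-target and no-ultrasound trials. Express rectified contralateral amplitude in 30-second bins as percentage change from baseline, and find when it rejoins the controls. Recovery within about two minutes is a tentative expectation, so choose a rest interval comfortably beyond what you observe.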